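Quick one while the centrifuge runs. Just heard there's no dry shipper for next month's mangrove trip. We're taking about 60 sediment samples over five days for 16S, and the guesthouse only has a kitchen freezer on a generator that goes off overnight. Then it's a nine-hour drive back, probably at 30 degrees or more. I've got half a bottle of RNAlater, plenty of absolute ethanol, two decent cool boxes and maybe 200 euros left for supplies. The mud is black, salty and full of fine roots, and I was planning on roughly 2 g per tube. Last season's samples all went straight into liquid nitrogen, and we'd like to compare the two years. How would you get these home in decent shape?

I'd use homemade DESS, which preserves DNA for weeks without freezing. It is 20% DMSO and 0.25 M disodium EDTA, saturated with NaCl. A litre covers the trip and should fit your budget. Bring the EDTA to pH 8 with NaOH to dissolve it, then add the DMSO and salt until crystals remain.

Prefill 15 ml tubes with 10 ml, add your 2 g of mud and shake thoroughly, treating roots as you did last year. Keep them in shaded cool boxes, using the freezer only for ice packs so that the samples avoid repeated thawing. Save plenty of frozen bottles for the drive, then freeze the samples at the lab. Before extraction, spin them down, remove the preservative and use last year's kit.

If you can't get DESS together, use at least five volumes of absolute ethanol, ideally replaced after a day, though yields may be lower. I'd skip the RNAlater, which can give poor DNA recovery from humic sediment.

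Preservation will be confounded with year, so split five or six fresh samples of similar local mud between DESS and liquid nitrogen beforehand. Hold the DESS tubes warm for a week, then extract and sequence both sets to estimate the bias. Include a few of last year's extracts in the final run too.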